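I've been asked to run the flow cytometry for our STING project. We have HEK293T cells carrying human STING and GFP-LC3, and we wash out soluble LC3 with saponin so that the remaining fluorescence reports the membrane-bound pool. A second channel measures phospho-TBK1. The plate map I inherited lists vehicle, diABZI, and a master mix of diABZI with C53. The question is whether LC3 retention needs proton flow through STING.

What would an LC3-low, phospho-TBK1-high cell tell me? Its channel might be blocked. But with that master mix, its STING might also be stuck in puncta short of the Golgi, signaling to TBK1 without reaching the vesicles where most LC3 gets attached. My cytometer would put both cells in the same gate.

So I need a microscope first. I'll fix diABZI-treated cells every half hour from zero to two hours and measure the share of each cell's STING signal that overlaps GM130. C53 goes in when that share is highest and LC3 is still diffuse, perhaps at an hour. It stays until harvest at two hours. Dosing near harvest would be useless, since it won't undo finished lipidation.

I'll retain the master mix as a control and add C53-only wells. Not every lab sees the same trapping, so each condition gets a matching confocal coverslip. If STING passes through the Golgi under delayed C53, and separate lyso-pHluorin cells confirm channel block, I can count reduced LC3 retention as pharmacological support.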